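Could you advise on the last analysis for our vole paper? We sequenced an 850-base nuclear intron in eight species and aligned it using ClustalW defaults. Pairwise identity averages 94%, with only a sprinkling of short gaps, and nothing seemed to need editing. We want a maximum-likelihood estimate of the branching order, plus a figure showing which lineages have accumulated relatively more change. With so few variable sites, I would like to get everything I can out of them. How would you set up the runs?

I would handle your two goals separately. For branching order, start with gaps treated as missing data. For the figure, also fit a column-by-column indel model.

Using that model for everything is tempting, since gaps carry information. However, ClustalW tends to merge columns, converting gaps into mismatches between unrelated bases. A model that assumes homology throughout a column, with at most one insertion, must explain these with events that never happened. Your 94% identity is no protection. Expect a topological advantage of up to about a fifth on a perfect alignment to become a slight deficit. An advantage of roughly a tenth in branch score can survive.

To confirm the choice for your intron, work through this plan.

1. Count the gaps by length. Each gapped position is treated as a separate event, so gaps of mostly three bases leave little topological benefit, and long-tailed lengths do harm. Either also weakens the case for using the model in your figure.
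2. Generate eight-species, 850-base families on known trees, and save their true alignments.
3. Delete all gap characters and run ClustalW defaults. Adjust the simulation until these outputs resemble your intron in identity and gap content. Without this step, you are testing an alignment you will never have.
4. Analyze the true and realigned sets with both treatments.
5. Using the proportions of correct topologies, calculate 100 × (indel − missing) / max(indel, missing). Resample the simulated trees with replacement for an interval, and let the realigned set decide.
6. For the figure, scale each estimated and true tree to a mean branch length of one. Compare treatments by branch score distance, where lower is better.

The check is worthwhile because the expected topological difference is small and uncertain, and is known only for one single-residue model with this aligner on small simulated trees.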